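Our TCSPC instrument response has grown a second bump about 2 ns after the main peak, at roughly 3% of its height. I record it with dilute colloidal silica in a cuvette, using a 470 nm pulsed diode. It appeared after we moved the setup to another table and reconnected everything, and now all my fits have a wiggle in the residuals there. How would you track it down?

My best bet is an optical reflection introduced by the realignment. A 2 ns delay means 60 cm of extra path, so look for two surfaces about 30 cm apart, or a fibre about 20 cm long. Try these in order, changing one thing at a time:

1. Tilt the filters and cuvette a few degrees, one by one, and block the transmitted beam with black card just behind the cuvette. If the bump shrinks or moves, keep that tilt or fit a beam dump. Clean and reseat any fibre connectors.
2. Check for an electrical echo, which would fit a mismatch about 20 cm along a coaxial cable. Reseat the detector and sync connections, remove T pieces and confirm that everything is 50 ohms. Swap short leads for longer ones, since a bump that moves relative to the main peak implicates that cable.
3. Check whether the laser power knob was nudged. Overdriven diodes can emit a second pulse, which fades as you turn the drive down.
4. Compare the discriminator settings and detector voltage with their old values.

Keep counts below 1% of the repetition rate while testing. If a stable bump remains, reconvolution with a fresh IRF should handle it. Reflections can depend on wavelength, so record that IRF through your emission filter using fluorescein quenched with saturated potassium iodide at alkaline pH.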